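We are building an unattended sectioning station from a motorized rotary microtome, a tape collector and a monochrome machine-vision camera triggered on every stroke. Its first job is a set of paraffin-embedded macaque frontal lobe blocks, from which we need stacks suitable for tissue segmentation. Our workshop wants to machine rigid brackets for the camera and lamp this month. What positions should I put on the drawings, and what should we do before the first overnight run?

Make the lamp bracket adjustable, because its best position cannot be specified from a drawing.

A camera facing the block records tissue deep in the wax. Mount yours to one side, about 57° from the face normal, with a telecentric lens and a polarizer transmitting s-polarization. Put a large, even lamp at the matching angle opposite. This Brewster arrangement excludes depth, but perfect alignment would give you a night's worth of blade tracks with little anatomy.

During commissioning, trim until cortex and white matter are both exposed. Step the lamp upward through a few degrees, pointing it down at the block, with camera and polarizer fixed. Washed-out tissue under heavy tracks calls for more offset. Uncut tissue showing through calls for less. Lock the bracket where contrast is best and show-through negligible, and leave the surviving tracks for software to remove by column normalization.

Set segmentation thresholds only afterward, since moving the lamp can flip which tissue is brighter. Experience with this adjustment is limited, so reslice a short pilot stack and look for smearing along the cutting direction.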